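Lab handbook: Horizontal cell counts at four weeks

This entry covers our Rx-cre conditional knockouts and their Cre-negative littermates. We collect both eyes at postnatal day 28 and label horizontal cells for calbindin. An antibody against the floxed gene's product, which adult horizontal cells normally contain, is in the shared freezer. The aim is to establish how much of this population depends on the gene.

1. Mark each eye dorsally before removal and note left or right, because finding nasal requires both.
2. Stain one retina whole for the gene's product. Rx-cre may be complete nasally and mosaic elsewhere, but that pattern needs confirming in each colony.
3. Cut the partner eye nasotemporally through the optic disc. Dorsoventral cuts miss nasal tissue, letting unrecombined cells mask the loss.
4. Tabulate fully deleted nasal fields separately, with controls at equal eccentricity, because pooling dilutes the effect.
5. Double-label leftover horizontal cells for the product. Only negative ones demonstrate persistence without it.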